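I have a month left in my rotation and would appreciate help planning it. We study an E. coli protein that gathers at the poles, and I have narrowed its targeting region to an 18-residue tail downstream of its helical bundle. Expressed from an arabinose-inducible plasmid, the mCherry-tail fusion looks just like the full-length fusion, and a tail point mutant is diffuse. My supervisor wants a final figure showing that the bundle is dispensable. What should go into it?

Build the figure around whether the tail still localizes when its tag cannot pair. The bundle may normally hold tails together, and mCherry can apparently supply similar contacts. Your mutant would be diffuse either way.

Spend two weeks cloning. Replace mCherry with superfolder GFP carrying the monomerizing V206R change, retaining the linker and N-terminal placement. Derive two dimer-promoting constructs from it, R206A and N149Y. Prepare the three tags alone and a full-length V206R fusion too.

In week three, use immunoblots to confirm intact products and adjust arabinose until their levels match, because extra protein encourages weak association. For each strain, image three cultures and record what fraction of roughly 100 fluorescent cells per culture have foci.

A polar V206R tail shows that localization needs neither the bundle nor an added dimerizer. If the controls behave but only the dimerizing tails are polar, the tail suffices when dimerized. Use week four to try rescuing V206R with a leucine zipper, since this mechanism has little direct evidence behind it. Calling the bundle dispensable for function would require a separate activity assay.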